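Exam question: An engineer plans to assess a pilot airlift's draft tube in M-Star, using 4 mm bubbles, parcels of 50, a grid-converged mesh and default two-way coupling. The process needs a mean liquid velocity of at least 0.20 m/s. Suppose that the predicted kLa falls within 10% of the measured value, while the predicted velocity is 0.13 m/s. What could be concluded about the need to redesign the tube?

Model answer: Poor resolution is the obvious suspect, but the mesh is already converged. More troubling is that a model with lumped driving elements is being checked on one output and trusted on another. Lumping can weaken the force that those elements transmit, and an output subject to compensating effects may stay nearly constant while the motion goes badly wrong.

The lumped elements here are bubble parcels. M-Star's default third-law coupling exponent has been 0.5, so a parcel exerts the force of only √50, or about seven, bubbles. In a pilot airlift this cuts velocity roughly in half. The reassuring output is kLa, which stays close because weak circulation holds bubbles longer and so adds interfacial area. A prediction of 0.13 m/s could thus correspond to about 0.26 m/s with individual tracking, and the engineer might rebuild a tube that already meets the requirement.

No redesign is justified yet, because agreement in kLa does not validate circulation computed with square-root coupling. The engineer should confirm the exponent in the installed version and rerun with it set to 1. Full coupling can be unstable in industrial vessels, but reproduces individual-bubble velocities at pilot scale. Time-averaged velocity, holdup and kLa should each be compared with a one-bubble-per-parcel run, in a reduced geometry if need be. Since individual tracking can itself omit swarm effects, parcel size and exponent should then be validated together against measured circulation and holdup, before the velocity is judged against 0.20 m/s.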